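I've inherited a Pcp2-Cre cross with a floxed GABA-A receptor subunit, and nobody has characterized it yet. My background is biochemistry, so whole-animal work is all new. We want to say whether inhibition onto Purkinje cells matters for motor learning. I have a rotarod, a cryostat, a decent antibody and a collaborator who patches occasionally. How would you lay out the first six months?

I'd prove that inhibition is lost before investing in behavior, and start breeding now because that sets your pace.

1. In month one, confirm the subunit, Cre line and animal approvals. Breed Cre-positive flox/flox to Cre-negative flox/flox mice for littermate controls, genotyping for the deleted allele to catch germline recombination.
2. In months two and three, stain three or four mice per genotype for the subunit and calbindin at your intended testing age, since deletion accumulates over weeks. Check other brain regions too, as some Pcp2 lines leak. Practice handling and rotarod on spare mice.
3. In months three and four, have your collaborator record Purkinje cell miniature IPSCs, about ten cells across at least three mice per genotype. Other subunits can compensate, so staining alone is insufficient.
4. In months five and six, test 12 to 15 adults per genotype, blinded and balanced for sex. Accelerate from 4 to 40 rpm over five minutes, three trials daily for five days, and retest a week later. Record weight and footprints, and analyze improvement separately from starting performance.

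A normal rotarod result wouldn't settle the question, because the task is fairly insensitive and circuits adapt. Eyeblink conditioning or vestibulo-ocular reflex adaptation tests cerebellar learning more directly, so find a collaborator early. Pcp2-Cre also targets retinal bipolar cells, so visual tasks need a vision control.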